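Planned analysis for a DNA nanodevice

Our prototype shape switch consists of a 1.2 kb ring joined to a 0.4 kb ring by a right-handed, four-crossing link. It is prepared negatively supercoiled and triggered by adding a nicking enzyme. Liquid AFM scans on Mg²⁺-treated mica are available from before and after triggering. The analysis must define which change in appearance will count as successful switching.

We will provisionally define switching as increased clustering, because requiring rings to open could reject a working device. This surface removes most plectonemic crossings. Right-handed linking also promotes a positive loop, which negative supercoiling opposes and nicking permits.

We will first confirm that unlinked supercoiled circles retain few crossings in our buffer, relative to nicked ones. We will then classify every device by its crossing regions and branches, keeping untraceable ones, and compare clustered fractions. Since evidence covers only one geometry, gel-verified nicked and supercoiled devices will establish the direction.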